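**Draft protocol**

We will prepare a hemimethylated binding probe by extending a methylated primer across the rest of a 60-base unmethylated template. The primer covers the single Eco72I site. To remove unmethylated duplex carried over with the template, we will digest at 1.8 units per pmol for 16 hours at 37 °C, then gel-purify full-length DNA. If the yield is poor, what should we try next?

**Comments**

The cleanup assumes that one small modification confers immunity throughout a long exposure, yet weak responses add up. Bacterial switches carrying a supposedly light-insensitive AsLOV2 mutant domain still turn off after hours of blue light.

Here the prolonged exposure is the digest, and destroyed probe would look like poor extension. Under these conditions Eco72I cuts roughly half of hemimethylated DNA, whichever strand is marked. Before changing the extension:

1. Anneal unmethylated, top-methylated, bottom-methylated and fully methylated versions.
2. Digest them as drafted and measure the losses.
3. Try lower doses and shorter times, requiring complete cleavage of the unmethylated version.
4. If none spares the probe, budget for losing about half, or anneal it directly from purified synthetic strands.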